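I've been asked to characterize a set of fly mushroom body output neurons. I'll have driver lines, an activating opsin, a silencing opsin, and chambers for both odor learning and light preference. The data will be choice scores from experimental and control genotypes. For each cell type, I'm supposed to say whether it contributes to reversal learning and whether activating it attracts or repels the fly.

Both answers could depend on how much light I use, so that comes first. In MBON-γ2α′1 and MBON-β′2mp, learning effects sometimes turn up at a low dose without being detectable at the highest, and an activation effect sometimes turns up only at the highest. Activation also shifts preference in opposite directions in dim and bright light, relative to controls. The mechanism is unknown, and for other cell types I'll have to see for myself.

My main commitment is a dose series for every driver and opsin. For learning I'll use three doses, one of them low. For preference I'll begin with 1, 5, 10, 20 and 50% of maximum.

Genetic controls go beside every dose. They avoid very dim red light and approach brighter light, so a raw score could reverse without my neurons having anything to do with it. Each effect will be the difference from controls under identical light.

Before starting, I'll measure irradiance at the flies' position in each chamber and note pulse pattern and duration. The same percentage behind another diffuser is a different dose.

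I'll look at movement before trusting choices. Activation at the top of the preference series sometimes impairs locomotion, and I'll flag those scores as invalid.

In the analysis, I'll fit genotype, dose and their interaction. I need that interaction to claim that doses differ, because a modest, steady learning effect could reach significance at just one dose through sampling noise. Any effect that stands alone gets repeated in fresh animals.

If a line shows nothing at any dose, I'll verify that the opsin works before calling the cell dispensable. Every dose goes into the report, and if I manage only one for some line, my conclusion will cover only that dose.

This will take more flies, so I'll expand the crosses now.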